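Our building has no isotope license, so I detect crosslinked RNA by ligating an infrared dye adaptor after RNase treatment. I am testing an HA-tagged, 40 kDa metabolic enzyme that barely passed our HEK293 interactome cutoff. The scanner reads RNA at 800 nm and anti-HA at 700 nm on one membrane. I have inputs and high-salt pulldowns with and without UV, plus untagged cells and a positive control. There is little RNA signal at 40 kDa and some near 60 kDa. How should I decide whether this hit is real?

A lane can contain several forms of one protein, and a scarce form may carry most of the RNA signal. That holds for dye as it does for isotope, so measuring only at 40 kDa could miss your answer.

1. Overlay both channels across the whole lane, adding a sensitive HA scan. Look for HA at 60 kDa, with both signals absent from untagged cells. Unmatched dye may belong to a partner.

2. For each HA species, divide background-subtracted 800 nm signal by its own unsaturated 700 nm signal. Estimate its cellular share from the input.

3. Check the unirradiated lane. An undyed HA band at 60 kDa means that attached RNA and adaptor do not explain the shift. If it needs UV, titrate RNase and omit ligation in one sample, since the adaptor itself slows migration.

4. Before claiming a cellular subpopulation, exclude cleavage by comparing lysate incubation times and protease inhibitors, especially for any faster bands. Presence without UV does not establish presence in cells.

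A dark 40 kDa position may still hold RNA that the ligase reaches poorly.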